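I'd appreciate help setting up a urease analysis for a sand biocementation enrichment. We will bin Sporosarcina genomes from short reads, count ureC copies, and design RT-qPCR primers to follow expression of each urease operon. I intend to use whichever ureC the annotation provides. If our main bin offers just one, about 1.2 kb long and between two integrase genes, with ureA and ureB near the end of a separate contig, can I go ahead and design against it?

Hold off on ordering primers. A typical ureC is about 1.7 kb and follows ureAB, so a short one among integrases may be a separate locus whose expression says little about the operon. There is a precedent in ANME-1 archaea, where several draft genomes list only a truncated, integrase-flanked mcrA, yet contain another, unannotated fragment beside the partner genes at a contig end. Whether your urease genes follow suit is something to check.

1. Align the listed ureC with a complete Sporosarcina ureC to see what is missing. Confirm the identity of its neighbors and its distance from the contig ends.

2. Open the nucleotide assembly and extract everything from ureB to the end of its contig. Search that stretch against the complete gene, either as DNA or translated in six frames. This is the step that can change your answer, as sequence left out of the annotation will never appear in a search of predicted proteins.

3. Map any recovered piece and the short gene onto the same reference. If both lie at contig ends and supply complementary parts, they fit one interrupted assembly of a single gene. If they cover a common region, one beside ureB and the other between integrases, the evidence leans toward two loci.

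4. In the latter case, record a presumptive full-length operon copy plus a truncated copy. Enrichments can contain close strains that bin together, so the two need not share a chromosome.

5. If hardly any sequence follows ureB, record copy number as undetermined. Since your assay depends on the answer, try long reads, or PCR from ureB into the downstream accessory genes and sequence the product.

If two loci emerge, design against the copy beside ureB. The copies could be very similar, so place one primer in ureB and the other in the adjoining ureC fragment, and drop the short gene as your target.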